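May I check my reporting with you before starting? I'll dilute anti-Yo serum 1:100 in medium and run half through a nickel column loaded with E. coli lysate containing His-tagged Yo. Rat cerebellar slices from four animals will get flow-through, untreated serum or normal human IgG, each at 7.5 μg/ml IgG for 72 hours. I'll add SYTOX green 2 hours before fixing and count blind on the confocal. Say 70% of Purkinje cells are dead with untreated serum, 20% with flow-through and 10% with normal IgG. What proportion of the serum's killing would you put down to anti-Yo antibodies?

SYTOX green reports a leaky membrane, whatever caused it, so your 10% with normal IgG is the background from slicing and culture. The serum adds 60 percentage points to that, and the column removes 50 of them.

Could you see that rescue if anti-Yo were harmless? The resin or retained bacterial proteins would have to capture some other toxic component. Nickel does bind some IgG and other serum proteins, but matching the IgG concentration after the column corrects for bulk loss and dilution. What remains is selective removal of most of an unrelated Purkinje cell toxin, which is much less likely than immobilised Yo capturing its own antibody. A column loaded with empty-vector lysate would confirm this, and I would expect its flow-through to kill close to 70%.

The column could also add something, such as leached nickel or endotoxin, or let some anti-Yo through. Either would raise death in the flow-through and make you underestimate the antibody's contribution. With only 10 points left above background, there is little room for these effects to change the conclusion.

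I would put about 83% of the serum's excess killing, or roughly four fifths, down to anti-Yo, calculated as (70 − 20)/(70 − 10). You could write, "Adsorption against recombinant Yo reduced Purkinje cell death from 70% to 20%, compared with 10% for normal IgG, removing about 83% of the killing above background." The remainder need not indicate a second antibody, since incomplete depletion could explain it.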